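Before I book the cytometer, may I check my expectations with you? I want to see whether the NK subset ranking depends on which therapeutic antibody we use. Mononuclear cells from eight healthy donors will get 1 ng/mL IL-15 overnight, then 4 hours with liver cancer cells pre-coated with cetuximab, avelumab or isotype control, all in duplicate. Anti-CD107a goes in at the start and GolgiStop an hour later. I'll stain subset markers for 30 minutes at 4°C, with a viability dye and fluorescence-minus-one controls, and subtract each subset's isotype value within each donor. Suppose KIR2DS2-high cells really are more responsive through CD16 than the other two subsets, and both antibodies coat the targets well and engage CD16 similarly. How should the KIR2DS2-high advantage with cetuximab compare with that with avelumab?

The signal begins with antibody on the target. Cetuximab binds EGFR and avelumab binds PD-L1, but both present a functional human IgG1 Fc. Some antibody may be internalised, although good coating and similar CD16 engagement leave little room for unequal losses.

Avelumab also blocks PD-L1, which could release one subset from PD-1 inhibition. Changing the ranking would require substantial, unevenly distributed PD-1, whereas healthy donor NK cells generally express little after one night in low-dose IL-15. Any avelumab reaching PD-L1 on the mononuclear cells should likewise matter little when it is supplied on coated targets.

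CD16 engagement then brings CD107a to the surface, where it is labelled. Some is taken back inside, but monensin preserves its fluorescence, and cold staining limits further trafficking. Responding cells shed CD16 yet retain their KIR markers, so they remain in their subsets. These steps are the same for both antibodies, and isotype subtraction removes each subset's antibody-independent background.

The KIR2DS2-high advantage should therefore have the same direction and roughly the same size with cetuximab as with avelumab. KIR2DS2-high cells should rank first with both, and the within-donor difference between the two advantages should be near zero.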